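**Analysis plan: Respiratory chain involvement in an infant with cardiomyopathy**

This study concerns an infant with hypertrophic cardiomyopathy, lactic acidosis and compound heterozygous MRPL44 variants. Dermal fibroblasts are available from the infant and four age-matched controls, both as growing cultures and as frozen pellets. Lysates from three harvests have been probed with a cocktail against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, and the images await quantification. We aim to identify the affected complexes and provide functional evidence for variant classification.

We will measure respiratory chain enzyme activities and COX4 abundance before classifying complex IV, regardless of the cocktail result. Mitoribosomal disease can leave MT-CO2 intact despite complex IV deficiency, making a combined defect appear confined to complex I. Because this is documented in few patients, neither marker will be presumed sufficient.

COX4 will be blotted separately to avoid overlap with NDUFB8, with total protein as the loading reference. Complex IV will be classified as follows.

- It is deficient if activity falls below the laboratory's reference interval.
- Its abundance is reduced if either marker, or its subunits collectively, lies reproducibly below the control range.
- It is unaffected in fibroblasts if activity and several subunits are normal.
- It is undetermined if normal MT-CO2 is the only usable result.

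Material permitting, proteomic log2(patient/control mean) values will be grouped by complex and mitoribosomal subunit. Causation will be assessed by comparing patient/control ratios under wild-type MRPL44 with those under control vector, including ratios for uncoupled respiration. Preserved MT-CO2 will not lower our assessment of pathogenicity or severity.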